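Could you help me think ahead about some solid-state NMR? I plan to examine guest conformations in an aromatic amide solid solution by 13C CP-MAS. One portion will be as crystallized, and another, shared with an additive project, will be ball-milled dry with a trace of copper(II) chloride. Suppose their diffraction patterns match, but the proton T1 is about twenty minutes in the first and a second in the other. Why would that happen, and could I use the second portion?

A fall that large can be real. Milling with CuCl2 can produce it without dissolving the solid or visibly altering its diffraction, although the evidence is sparse and concerns benzamide:nicotinamide in a form that grinding favours.

The reason isn't settled. Probably the paramagnetic copper relaxes neighbouring protons and spin diffusion passes this through the solid. Disorder and defects introduced by grinding may also account for much of it.

Start by putting some original powder through the same milling programme with no additive. Check its diffraction too, and measure T1 in both milled portions, including long recovery times so that you don't miss a sluggish fraction. Then compare their carbon linewidths and look for extra peaks, because the cost in resolution or signal isn't established. If your argument depends on conformer ratios, verify them another way, since diffraction can miss modest shifts.

If the additive-free powder is intact and quick enough, choose it. Otherwise, provided the copper-containing portion stays well resolved with no new peaks, use it with a recycle delay of 1.3 times T1.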